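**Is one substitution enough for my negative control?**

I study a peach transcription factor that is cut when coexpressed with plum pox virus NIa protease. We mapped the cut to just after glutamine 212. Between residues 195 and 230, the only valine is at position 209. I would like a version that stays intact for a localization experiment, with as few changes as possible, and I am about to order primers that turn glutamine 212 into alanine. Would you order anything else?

Order just the single mutant. A second change is warranted when P5 is also valine, because the introduced alanine can then probably act as P1′ for a cut one residue upstream. In that case you would make both P2 and P1 alanine. Your only nearby valine is 209, the original P4, so moving the cut one or two residues either way leaves no valine to anchor it. Tag both ends and confirm that active protease produces fragments from wild type but none from your mutant.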